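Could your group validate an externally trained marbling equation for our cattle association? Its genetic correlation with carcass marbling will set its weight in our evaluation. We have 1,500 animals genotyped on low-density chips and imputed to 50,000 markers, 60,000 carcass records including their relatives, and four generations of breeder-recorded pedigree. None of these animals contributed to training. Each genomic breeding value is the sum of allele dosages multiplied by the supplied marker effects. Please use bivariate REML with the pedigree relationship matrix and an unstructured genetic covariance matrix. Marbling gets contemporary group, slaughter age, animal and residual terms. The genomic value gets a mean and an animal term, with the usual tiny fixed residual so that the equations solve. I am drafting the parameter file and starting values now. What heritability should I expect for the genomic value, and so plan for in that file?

A fixed weighted sum of allele dosages is perfectly additive, and feeding or management cannot alter it. With true genotypes and correct relationships, its heritability should be essentially one, which is the reasoning behind the tiny residual. Poorly estimated marker effects would not change that, since even a useless equation is inherited additively. Overlap with training could flatter the correlation, but you have excluded it.

Your values, however, are calculated from imputed dosages, and REML judges their inheritance by how well resemblance follows the recorded pedigree. Imputation errors can move a calf's value away from what it actually inherited. Some are shared within families, but others behave as individual noise. A wrongly recorded sire or swapped sample likewise leaves a calf unexpectedly far from its supposed parents. Low-density chips and breeder records make both kinds of error credible, and nothing you describe excludes either.

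Where would that mismatch go? With the residual fixed near zero, the model must assign it to the animal term, largely as extra Mendelian sampling. You would get a heritability near one because you had imposed it, along with an inflated genetic variance. That variance enters the denominator of your genetic correlation. If it were inflated by a quarter while the covariance stayed the same, a correlation of 0.50 would appear as about 0.45. The covariance can shift too, so the size is uncertain, but the likely result is an understated correlation and a wrong weight in your evaluation. Your 60,000 carcass records would improve precision without removing that bias.

I would expect a high heritability that falls short of one, perhaps 0.8 to 0.95, though that range is a judgement without your error rates. Leave the residual free to be estimated, starting with 90% of the genomic value's observed variance in the animal term and 10% in the residual. Beforehand, check recorded parentage against the directly typed markers wherever both animals are genotyped. If the residual then converges to zero, you will have lost almost nothing.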